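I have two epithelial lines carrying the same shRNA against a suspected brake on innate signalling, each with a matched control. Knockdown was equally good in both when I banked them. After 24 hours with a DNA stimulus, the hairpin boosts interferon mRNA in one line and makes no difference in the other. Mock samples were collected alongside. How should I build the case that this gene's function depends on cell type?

A quick claim of cell-type specificity could mistake lost knockdown for different biology. A stimulus can restore a silenced transcript within 24 hours, more completely in one line than another, while control cells give no hint of it.

Go back to the harvested RNA and measure the target in all four groups from each line. With ΔCq defined as target minus reference, work out R = 2^−(ΔCq_shRNA − ΔCq_control) under mock and stimulated conditions. Within each line, test the shRNA-by-stimulus interaction on ΔCq for the target and for interferon.

Should R near 1 after stimulation in the line showing no effect, that result cannot support your claim. Compare the lines again by knockout or acute inhibition, so the answer no longer hinges on RNA interference. Add overexpression, which should dampen induction wherever the brake works.

Rebound rests on few observations, all of mRNA, so follow the protein through stimulation as well. If it remains depleted in both lines and neither response is saturated, a real difference between them becomes credible.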